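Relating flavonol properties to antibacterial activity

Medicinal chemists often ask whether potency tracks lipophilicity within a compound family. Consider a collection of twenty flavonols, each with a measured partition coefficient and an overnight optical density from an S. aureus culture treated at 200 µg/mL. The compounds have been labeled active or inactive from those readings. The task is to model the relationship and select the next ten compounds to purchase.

The labels must be established before any model is fitted. Certain flavonols can inhibit only within a narrow band, with growth resuming at twice or four times the MIC. Others require high concentrations or kill without regrowth. A test at 200 µg/mL can therefore pass a weak compound and fail a stronger one, and the resulting model may point purchasing in the wrong direction. Entering the failures as "MIC > 200" preserves the error.

Measure every compound at doubling concentrations from 8 to 512 µg/mL, keeping solvent constant. At each concentration, calculate percent inhibition as 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. Follow up any compound reaching about 50% anywhere with a full MIC series. Model the lowest concentration that reproducibly prevents growth, and record growth above it as a separate property. Assign a greater-than value only when all dilutions permit growth.

Reversal is documented for few flavonols, and findings for a single compound differ among laboratories. Use one strain throughout, and check apparent windows by repeating them with hourly readings for 24 hours.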